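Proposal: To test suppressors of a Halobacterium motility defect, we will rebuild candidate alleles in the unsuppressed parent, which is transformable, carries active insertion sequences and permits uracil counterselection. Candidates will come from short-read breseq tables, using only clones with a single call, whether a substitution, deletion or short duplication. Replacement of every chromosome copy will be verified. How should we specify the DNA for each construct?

Review: Polyploidy would ordinarily raise fears of lingering parental alleles, but your verification covers that. Consider instead that you will be copying an object known only through an indirect description. Whatever the description omits, the replica lacks. Short reads invite such gaps at long repeats, probably because internal reads get attributed to other locations.

If you synthesised a short duplication literally, you might install nine bases where the suppressor has a whole element, see no rescue, and dismiss the right gene.

Since breseq can give the target-site duplication as its only account of an insertion, presume that duplications of about 8–11 bp conceal kilobase-scale elements until their structure is settled. Before ordering anything, amplify each such locus from suppressor and parent with unique flanking primers, extending long enough for several kilobases. Sequence both ends. If an element is present, build the construct from the mutant amplicon, preserving its orientation and both repeats.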